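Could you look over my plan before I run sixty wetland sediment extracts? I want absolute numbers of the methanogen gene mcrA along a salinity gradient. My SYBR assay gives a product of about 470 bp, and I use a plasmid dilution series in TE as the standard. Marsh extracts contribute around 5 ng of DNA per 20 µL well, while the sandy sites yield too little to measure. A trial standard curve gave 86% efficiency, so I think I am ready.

I would change the master mix first. With a product this long, wells holding only traces of DNA can amplify poorly. Your standards may therefore lag behind the marsh extracts and make them read several times too high, and that 86% cannot rule it out.

Supply salmon sperm DNA at 0.05 ng/µL, which is 1 ng per well, through the mix used for everything, including blanks. Putting it only in the TE would leave your sandy samples mismatched. Linearize the plasmid as well.

Spend one plate on 0, 0.025, 0.05 and 0.1 ng/µL, using both ends of the standard series and both sediment types. Support for this fix comes from a single lab, and your mix may behave differently.

Give LinRegPCR the fluorescence before baseline subtraction. After it sets the baselines, take the slope of log10 fluorescence over four to six exponential cycles and compute 100 × (10^slope − 1). Adopt the smallest dose at which all templates have similar efficiencies between 70% and 110%, with clean blanks and unaltered melts.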